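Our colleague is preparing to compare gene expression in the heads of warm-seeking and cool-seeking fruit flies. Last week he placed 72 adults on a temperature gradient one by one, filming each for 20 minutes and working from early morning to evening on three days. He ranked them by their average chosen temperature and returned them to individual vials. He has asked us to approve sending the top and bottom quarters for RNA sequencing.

The ranking should be redone before sequencing. Flies favor warmer temperatures later in the day, so his extremes may partly represent morning and evening appointments. The lengthy filming created that spread needlessly: by itself, a fly settles within about three minutes. He should release each one, wait three minutes, and note the temperature at that spot once. Including handling, all 72 then fit into three identical two-hour afternoon slots. Because this shortcut has had limited validation, he should first check in his videos that positions at 3, 10 and 20 minutes broadly agree.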